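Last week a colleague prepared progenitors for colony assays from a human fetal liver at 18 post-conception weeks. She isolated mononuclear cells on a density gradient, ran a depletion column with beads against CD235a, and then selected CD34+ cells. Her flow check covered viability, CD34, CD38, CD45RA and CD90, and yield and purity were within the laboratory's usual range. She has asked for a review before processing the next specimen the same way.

A hurried review would wrongly reject this preparation on the grounds that lineage depletion of fetal liver throws away stem cells. That danger arises when the reagent or exclusion gate includes CD66c or CD33. Both are expressed widely among second-trimester liver CD34+ cells, so removing positives can take phenotypic stem cells along with mature myeloid cells. Either antibody would have to be mapped against stem markers before use.

Her column targeted only CD235a, which is glycophorin A. Removing erythroid cells this way is standard for a tissue so rich in erythroblasts. Nothing in her separation or gating depends on CD66c or CD33, so progenitors are kept regardless of whether they express them. An extra pilot for those markers would change no decision here.

The procedure is approved as written. She should count viable cells, multiply by CD34 purity to obtain the progenitor yield, and plate at her normal density. The next specimen can go through the same gradient, erythroid depletion and CD34 selection, followed by the usual flow check.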